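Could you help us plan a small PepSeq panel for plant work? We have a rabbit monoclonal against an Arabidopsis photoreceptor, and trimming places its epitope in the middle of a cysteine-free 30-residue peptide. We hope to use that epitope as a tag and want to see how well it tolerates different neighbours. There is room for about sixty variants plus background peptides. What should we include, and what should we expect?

Choose ten amino acids, including cysteine, and place each at the same six flanking positions, some close to the epitope and some remote. Testing a residue only once would confound its identity with its location. Run everything in triplicate with wild type, buffer-only controls and plenty of nonbinders.

Write down two predictions now. First, the cysteine variants will tend to score below wild type at both near and remote sites. Dimer formation might seem to promise better capture, but loss is the better bet on this platform. Second, the other residues will show no consistent direction, although individual variants may land far above or below the parent.

Afterwards, express each variant's Z as a fraction of wild-type Z. Take the median of the six cysteine ratios as your penalty, and plot the remainder to see the sensitivity to context.

Support for these predictions is narrow, and your panel will show whether they fit this antibody. They are not established for folded proteins, so try the tag in a real fusion before ruling out any junction.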